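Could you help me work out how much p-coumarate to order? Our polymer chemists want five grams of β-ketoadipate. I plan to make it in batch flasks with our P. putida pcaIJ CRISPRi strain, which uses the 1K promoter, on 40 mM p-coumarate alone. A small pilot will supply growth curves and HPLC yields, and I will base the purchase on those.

Your order depends on when you induce, so settle that in the pilot. IPTG at inoculation gives extra biomass and less β-ketoadipate, which would inflate your bill. Start the flasks without it, and add 0.25 mM as exponential growth begins, when OD600 climbs from 0.10 to 0.12 at roughly 14 hours.

Once the substrate is exhausted, calculate moles of product per mole supplied. Divide the moles your chemists need by that yield and by your purification recovery. Order that many moles plus a margin, and induce every production flask at the same growth stage.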